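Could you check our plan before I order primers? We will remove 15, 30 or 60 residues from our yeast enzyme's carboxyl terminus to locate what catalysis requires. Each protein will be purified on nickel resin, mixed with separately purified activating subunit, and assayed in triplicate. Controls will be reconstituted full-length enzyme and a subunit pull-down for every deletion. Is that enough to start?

I'd look at the period your fragments spend outside their complex. Components of an assembly hold one another in productive positions, so a pared-down sample can conceal what the remaining parts do. In one variant of antitrypsin, a fucose sugar favours protease binding, but stops helping once the sugar chain's ends are clipped. It is still attached, and has probably just lost the neighbours through which it acts.

Your catalytic machinery could equally be all there yet lack support, and you would assign the missing residues a catalytic role. There is precedent, though slender, for a truncation that binds its partner but is dead after mixing and active after co-expression, apparently because the partner chaperones it. Both your controls would pass in that case.

So add co-expression for every deletion and for full length. Use amino-terminal tags, remove aggregates by gel filtration, and assay equal enzyme concentrations with saturating subunit. Normalise to full length prepared the same way. If a deletion works only when co-expressed, score those residues as unnecessary for catalysis in vitro and probably helpful for assembly.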